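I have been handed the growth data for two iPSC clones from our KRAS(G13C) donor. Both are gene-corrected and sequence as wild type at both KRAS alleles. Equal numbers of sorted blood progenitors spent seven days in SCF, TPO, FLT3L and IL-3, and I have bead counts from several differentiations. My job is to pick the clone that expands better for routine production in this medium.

Does the IL-3 complicate this? It would if I were asking what heterozygous G13C does to growth. Those mutants can survive and cycle better than wild type in SCF plus FLT3L, then yield fewer cells with IL-3, even while their survivors carry more BCL-xL. Labs differ on that pattern and the evidence is slim, so for such a comparison I would check it myself with and without IL-3.

Here, though, both clones are corrected. Neither has mutant KRAS to interact with the cytokines, and the counts come from the very medium we will use. The ordinary comparison answers the question, and I need no extra cytokine arms.

I will calculate cells per well as viable events × beads added / bead events, then divide by the number plated to get fold expansion. I will average replicate wells and compare the clones within each differentiation, treating differentiations as my independent replicates. If one clone consistently expands more, I will recommend it. If the gap is lost in the variation between runs, either will do.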